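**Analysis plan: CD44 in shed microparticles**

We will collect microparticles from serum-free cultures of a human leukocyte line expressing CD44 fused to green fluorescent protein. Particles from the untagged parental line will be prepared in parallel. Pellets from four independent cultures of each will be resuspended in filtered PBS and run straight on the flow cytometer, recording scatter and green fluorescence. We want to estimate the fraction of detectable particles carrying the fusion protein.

When microparticles are stained with antibodies, they can read above isotype despite lacking the antigen, which calls for particles from at least two antigen-negative cell types. Here the fluorescence comes from an encoded tag and no antibody is added, so neither off-target antibody binding nor antibody aggregates can contribute.

The parental particles are therefore the appropriate reference for autofluorescence. We will set the green threshold on them, apply identical scatter gates and settings throughout, and report the mean tag-positive fraction and its spread across the four cultures.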